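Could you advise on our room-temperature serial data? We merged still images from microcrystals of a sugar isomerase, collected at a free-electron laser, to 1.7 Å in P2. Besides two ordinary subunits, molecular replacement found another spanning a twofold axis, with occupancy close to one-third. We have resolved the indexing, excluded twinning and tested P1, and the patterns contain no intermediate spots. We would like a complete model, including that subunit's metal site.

Serial data give the same averaged picture as rotation data. Your subunit and its mate share space, so direct fitting risks borrowing metal ligands from the wrong orientation.

Find the axis along which orientation one, orientation two and a gap can alternate without clashes under P2, and triple it temporarily. Include three translated sets of ordinary subunits and one extra subunit, all at occupancy 1.

For a, apply (3h, k, l) in REINDEX. Completeness will drop to a third. The decisive step is to flag the entire enlarged reflection list for free R, retaining previous assignments. REFMAC5 can then insert calculated terms for the unmeasured reflections, disentangling the 2mFo−DFc density.

Edit the extra subunit and one ordinary set, regenerate the others each round, and use NCS restraints. Expect a deceptively good fit and faint unbuilt features. Difference peaks recur every original cell, so assign the metal by coordination chemistry.

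Afterwards, collapse the model, remove duplicates, give the subunit, its metal and its waters 0.33 occupancy, and refine once against the original data. Deposit that, with the supercell files as support. Experience is limited to one structure near 1.6 Å, so check geometry throughout, then final R-free and difference density.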